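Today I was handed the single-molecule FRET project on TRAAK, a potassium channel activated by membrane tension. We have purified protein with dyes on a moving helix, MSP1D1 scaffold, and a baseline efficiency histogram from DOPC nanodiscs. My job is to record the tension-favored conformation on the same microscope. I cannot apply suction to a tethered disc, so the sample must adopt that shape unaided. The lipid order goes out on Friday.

My instinct is to order something short, since stretched membranes get thinner. But that argument comes from liposomes, and a disc has a belt fixing its area. MscL remains shut in DMPC or DOPC discs, yet flattens and widens in DSPC, nominally the thickest of the three. Perhaps too few DSPC molecules get incorporated, and they pull on the protein as they spread. Any such effect belongs to the sample, whichever instrument reads it.

So I will try DSPC first, beside fresh DOPC controls. I will start at 1:1:80 protein, scaffold and lipid, after checking that several lipid rings fit. The mixture gets 40 minutes at room temperature, then detergent-adsorbing beads overnight at 4 °C. I will resist heating toward the 55 °C transition or topping up the lipid. Either might relax the disc, though that is untested.

This is known only for MscL, so TRAAK may not follow. Before long recordings, I want quick histograms from independent preparations showing a consistent shift in the predicted direction, then hydrogen-deuterium exchange as a dye-free check.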